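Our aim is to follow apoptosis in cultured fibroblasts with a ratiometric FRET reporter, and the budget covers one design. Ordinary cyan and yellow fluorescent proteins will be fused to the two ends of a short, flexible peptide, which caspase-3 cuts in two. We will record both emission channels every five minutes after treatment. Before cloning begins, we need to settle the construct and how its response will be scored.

The standard construct will be used. Screening circular permutants matters when a hinged binder stays intact and its neighbouring termini barely move, so that any signal probably depends on fluorophore rotation. Here cleavage lets the fluorophores diffuse apart, abolishing transfer whatever their angles, and there is no folded binder for them to disrupt. We will verify FRET in the intact reporter, subtract background, and divide each cell's yellow/cyan ratio by its baseline. A sustained fall, with cyan rising and yellow declining, will count as cleavage, checked against an uncleavable control.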